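To measure R-loops, structures in which RNA invades double-stranded DNA, biochemists often ask how much signal an RNA-cutting enzyme removes. But some loops with a folded DNA strand resist, probably owing to the fold's stability, and the total comes out low.

To find where fly neurons send signals, microscopists tag their vesicles. One tag misses some output branches, probably because it favours one vesicle type. Each method mistakes the variety it can detect for the whole population.

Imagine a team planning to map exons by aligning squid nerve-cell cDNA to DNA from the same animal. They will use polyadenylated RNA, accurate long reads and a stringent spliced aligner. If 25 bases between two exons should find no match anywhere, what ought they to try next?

Here the software is the selective detector, and rewritten RNA is the variety it could overlook. Squid neurons convert many adenosines to inosine, which is sequenced as G. The team might therefore chase an extra exon that doesn't exist.

For this squid gene, that is only a suspicion. In the mitochondria of marine microbes called diplonemids, dense A-to-I and C-to-U editing does halt alignments early, disguising the ends of ordinary gene pieces as missing miniature ones.

The next move is to extend both neighbouring matches into the adjoining DNA, a little beyond 25 bases and without gaps. Accept genomic A opposite cDNA G, adding C opposite T in diplonemids. If the stretch fits and DNA reads exclude inherited variants, lengthen the known piece and keep the count unchanged.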